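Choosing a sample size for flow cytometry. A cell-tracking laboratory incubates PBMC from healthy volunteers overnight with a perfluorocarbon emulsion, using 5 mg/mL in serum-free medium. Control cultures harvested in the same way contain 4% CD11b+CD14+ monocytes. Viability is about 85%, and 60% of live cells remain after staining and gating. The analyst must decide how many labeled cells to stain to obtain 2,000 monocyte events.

The control frequency needs a large correction before it enters this calculation. Overnight labeling can lower the measured monocyte fraction by roughly an order of magnitude, well beyond a customary two- to fourfold margin. Good viability does not exclude this, and scraping low-attachment flasks does not reliably prevent it.

Multiply the baseline by 0.06–0.12 to predict the labeled frequency, here about 0.2–0.5%. For planning, use a slightly lower factor:

Live events = target count / (baseline fraction × 0.05).

The analyst thus needs one million live events and should stain 1,000,000 / (0.85 × 0.60), or about two million cells. Acquisition should stop at 2,000 monocytes.

Evidence for this factor is limited, and it does not apply to lymphocytes or total CD11b+ cells. Run paired cultures from several donors, reproducing any shipping delay, and adopt a factor just below the smallest labeled-to-unlabeled ratio. Check absolute monocyte yield too. If cells are physically missing, longer acquisition improves precision, but those counted may be atypical.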